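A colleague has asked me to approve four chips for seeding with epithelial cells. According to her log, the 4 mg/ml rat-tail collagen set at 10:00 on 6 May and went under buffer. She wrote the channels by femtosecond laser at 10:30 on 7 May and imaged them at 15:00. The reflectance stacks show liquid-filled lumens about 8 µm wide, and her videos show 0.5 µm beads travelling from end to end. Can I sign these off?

I would distrust attractive images taken just after writing in newly set collagen, where bubbles can prop open channels that later close. Her dates show that the gel had a full day under buffer before it reached the laser, so that concern does not apply. She also imaged hours later, with liquid in the lumens, and the beads demonstrate continuity. I can read these results at face value as open channels of the intended size. I will approve all four chips and tell her to seed as planned.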